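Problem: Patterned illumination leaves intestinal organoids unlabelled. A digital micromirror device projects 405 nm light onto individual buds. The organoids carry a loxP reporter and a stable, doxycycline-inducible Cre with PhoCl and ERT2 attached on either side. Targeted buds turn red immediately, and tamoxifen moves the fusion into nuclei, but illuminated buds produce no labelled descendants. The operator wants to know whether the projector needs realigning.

Passing the construct as functional and blaming the projector would misread both checks. Photoconversion and tamoxifen-driven nuclear entry can each happen without recombination.

**Likely cause.** Flanked Cre must lose an anchor from each end. If each site separates independently with probability p, only p² is freed, so one in three would become one in nine. Missing N-terminal Cre residues may also contribute, and the mechanism remains unsettled.

**Remedy.** The rebuild in step 2 matters most.

1. Verify the reporter in a spare culture using constitutive Cre.
2. Build Cre-PhoCl-ERT2-linker-ERT2. Begin with full-length Cre, and use about seven glycine-serine residues for the linker. Both anchors now leave with one cleavage, while retention is better than with a single ERT2.
3. Establish the line, checking that both repeats are intact if you use lentivirus. Sort dim and bright cells by induced green fluorescence before adding the reporter, so that this induction cannot switch it.
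4. Titrate a 24-hour doxycycline pulse from around 50 nM, then wash it out. Stronger expression raises dark recombination as well as yield.
5. Illuminate without delay, since the protein lasts only about a day. Begin with three 30-second pulses of 405 nm light at 0.5 mW/mm², spaced four hours apart. Check red conversion immediately, because it fades within minutes. Do not substitute two-photon light at 805-820 nm.
6. After five to six days, score untreated, light-only, doxycycline-only and doubly treated organoids. Next-day scoring can hide leak.
7. Compute (doubly treated − untreated)/(doxycycline-only − untreated) from the recombined fractions. Use the best ratio that gives enough labelled cells.
8. If doubt remains, blot nuclear and cytoplasmic fractions for Cre. Intact nuclear fusion near 137 kDa indicates leak, whereas a smaller nuclear band after light indicates release.

The evidence behind this design is narrow, so repeat the titration for each tissue and reporter.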